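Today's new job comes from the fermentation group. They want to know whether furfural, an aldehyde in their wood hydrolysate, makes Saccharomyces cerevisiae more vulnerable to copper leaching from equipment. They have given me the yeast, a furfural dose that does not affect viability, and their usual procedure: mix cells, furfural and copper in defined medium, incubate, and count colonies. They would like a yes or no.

A quick "no" could mistake one schedule's outcome for furfural's only effect. In Mycobacterium tuberculosis, methylglyoxal sensitizes alongside copper, whereas para-hydroxybenzaldehyde sensitizes given a day earlier. Swapping those timings appears to protect, though that evidence is thin and cannot predict yeast's response.

I will therefore add furfural either 24 hours before copper or with it, across several copper doses, with time-matched controls. For each schedule I will compute log10(combination / furfural only) − log10(copper only / untreated). Negative means sensitization, and positive means protection. Once the signs repeat independently, I will answer separately for each timing.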